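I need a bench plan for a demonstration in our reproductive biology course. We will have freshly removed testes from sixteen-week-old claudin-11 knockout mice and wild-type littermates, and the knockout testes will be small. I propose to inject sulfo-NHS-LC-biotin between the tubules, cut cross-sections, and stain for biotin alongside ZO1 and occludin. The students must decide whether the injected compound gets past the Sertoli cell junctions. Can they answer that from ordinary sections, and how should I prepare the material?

Have the students score where the biotin stops, because that observation answers their question directly. Ordinary cross-sections are well suited to it, since they show the whole route from the space between tubules to the lumen.

Sections mislead when junction staining is used as a substitute for such a test. Adult claudin-11 knockout mice keep basal ZO1 and occludin colocalization in sections, despite a leaking barrier and fragmented ZO1 in whole-mounted tubules. Your class will be following a tracer, with those two proteins serving only as landmarks, so your plan can stand.

1. Just before use, dissolve sulfo-NHS-LC-biotin at 10 mg/ml in phosphate-buffered saline containing 2 mM CaCl₂. The reagent hydrolyzes in water, so don't make it the night before.
2. Inject 15 μl between the tubules of each fresh wild-type testis, and 10 μl into each small knockout testis. Deliver it gently to avoid tearing the tubules.
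3. Leave the testes on ice for 30 minutes, keeping the interval the same for both genotypes.
4. Fix the tissue and cut cross-sections, processing both groups together.
5. Detect biotin with fluorescent streptavidin, and stain ZO1 and occludin in separate channels.
6. Code the slides and photograph round tubule profiles at matched settings. Use areas away from the needle track where biotin surrounds the tubules.
7. Ask the students to follow the signal inward. Biotin between tubules and around the most basal germ cells is normal, because those spaces lie outside the barrier. Biotin among cells on the luminal side of the junctions indicates leakage.

Expect the tracer to stop at the junctions in wild types and to pass them in knockouts. Have the class report the first pattern as sealed to this tracer and the second as leaky, and run the demonstration on sections as you proposed.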